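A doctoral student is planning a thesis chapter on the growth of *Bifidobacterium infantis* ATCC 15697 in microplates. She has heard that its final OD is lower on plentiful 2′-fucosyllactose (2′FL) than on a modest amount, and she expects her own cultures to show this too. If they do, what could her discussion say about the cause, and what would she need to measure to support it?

Most people would first try the argument that extra sugar makes extra acid, which stops growth. Working through what that argument predicts shows which measurements are needed.

1. Begin with the pattern. With BASF 2′FL in anaerobic microplates of modified MRS lacking acetate and Tween 80, this strain peaks at 0.4–0.8%. Its OD at 2% is lower by nearly half, and at 0.2% it is lower still. Since both ends understate the maximum, one dose cannot describe the response.

2. Establish the curve in her own system. She should use 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% on one plate at equal medium strength, incubate for 72 hours, and resuspend before reading.

3. Derive the prediction. If simple product buildup caused the decline, the 2% cultures should contain more fermentation products than those at the peak. Under the conditions above, they hold no more of the main products, so this is probably not the explanation.

4. Measure acidity directly. Product levels are only an indirect guide to it, so she needs the pH of the wells. If the low-OD wells at 2% are no more acidic than the peak wells, acidification alone is unlikely to be responsible. If they are more acidic, she should repeat with more buffer and see whether the gap narrows.

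5. Separate turbidity from biomass. OD comes from scattered light, which also responds to clumping and cell size. A claim about biomass requires cell counts or dry mass.

6. Write only what follows. If her curve and pH readings agree, she could say: “Final OD declined above an optimal 2′FL concentration. The cause is unknown, and acidification alone is unlikely to account for it.”

Grading the strain does not depend on settling the mechanism. She should report every OD with its concentration and take the yield from near the peak.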